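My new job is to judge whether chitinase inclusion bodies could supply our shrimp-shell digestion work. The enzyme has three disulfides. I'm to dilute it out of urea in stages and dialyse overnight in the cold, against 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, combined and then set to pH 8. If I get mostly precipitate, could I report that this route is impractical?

I notice that the last step in making the buffer pushes against the one before it. If adding something changes two things and I put one back, I've tried only part of what it offers, and possibly the lesser part.

The free base gives me both arginine and a pH near 10–10.5. Acid takes away the second, which may help prevent aggregation, perhaps by keeping the chains more highly charged. The evidence goes no further than one chitinase, but I could be writing off usable material because of how I made the bath.

So precipitate alone wouldn't justify that report. I'll bring the phosphate and salt to 8.0 first, stir in 8.71 g/L free base, and record the cold pH with no correction. Small bags will go into that and into portions titrated to 9 and 8. I'll judge the route on the best total activity, with everything assayed at the same pH.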